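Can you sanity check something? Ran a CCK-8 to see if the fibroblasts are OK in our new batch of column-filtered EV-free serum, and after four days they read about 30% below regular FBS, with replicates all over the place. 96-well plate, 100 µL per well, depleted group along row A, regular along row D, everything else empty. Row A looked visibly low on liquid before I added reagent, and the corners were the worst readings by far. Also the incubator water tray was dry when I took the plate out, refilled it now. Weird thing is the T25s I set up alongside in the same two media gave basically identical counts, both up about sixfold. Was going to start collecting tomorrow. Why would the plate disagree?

It's almost certainly evaporation. Your depleted group sat along the edge of a mostly empty plate in a dry incubator, and the low volumes and bad corners fit. Drying concentrates the medium, stressing cells and skewing the CCK-8 reading. The T25s are much less vulnerable, and matching sixfold growth says your serum is fine.

Go ahead and collect tomorrow, once you've checked that the tray still has water and the collection flasks look healthy. Include a cell-free medium blank, and record cell count and viability at harvest.

If you want a CCK-8 result for your records, repeat it alongside, with both groups interspersed in the inner 60 wells and 200 µL of PBS in the outer ones. Swap to fresh medium premixed with 10% reagent for the readout so volumes match.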